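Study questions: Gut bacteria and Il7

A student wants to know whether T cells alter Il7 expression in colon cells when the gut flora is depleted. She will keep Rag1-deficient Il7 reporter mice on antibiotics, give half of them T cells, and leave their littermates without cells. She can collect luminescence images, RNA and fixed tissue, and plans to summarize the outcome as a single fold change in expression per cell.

Question 1. Why can't either assay supply her single number?

Imaging adds up output from all producing cells, while qPCR compares Il7 with a reference in mixed tissue. In Rag1-deficient C57BL/6 mice with commensal flora, transfer makes the colon wall thinner and the reporter dimmer, but Il7/β-actin moderately higher. Choosing one assay could therefore decide the direction of her answer. Results are not consistent across labs, and antibiotics weaken the epithelial overgrowth, so her effects may be smaller. She has to check for the pattern herself.

Question 2. How should she run the experiment?

What matters most is obtaining every measurement from the same mice at one time point. She should give 5×10^6 wild-type T cells, CD4+ and CD8+ combined, and collect both groups at a single point eight to twelve weeks later. She images each excised colon and takes matching segments for histology and qPCR, using β-actin and two other validated references. For every mouse, she records wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts. This sampling is practical, though not shown to be the best, and it doesn't count producers.

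Question 3. What may she conclude?

An increase seen only against β-actin tells her to discard that reference. Differences no larger than the variation among mice are inconclusive. If the assays diverge, neither can replace the other, and if they agree, she can say so without inferring anything per cell. A rise against all references could still mean either more expression in each producer or a greater share of Il7-rich cells.

To pursue that distinction, she could first try nascent Il7 RNA in matched, sorted producers, along with the light fold change divided by the producer-number fold change. Both approaches are unvalidated here. For this experiment, she should replace her single number with separate reports of light, relative mRNA and epithelial measurements.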